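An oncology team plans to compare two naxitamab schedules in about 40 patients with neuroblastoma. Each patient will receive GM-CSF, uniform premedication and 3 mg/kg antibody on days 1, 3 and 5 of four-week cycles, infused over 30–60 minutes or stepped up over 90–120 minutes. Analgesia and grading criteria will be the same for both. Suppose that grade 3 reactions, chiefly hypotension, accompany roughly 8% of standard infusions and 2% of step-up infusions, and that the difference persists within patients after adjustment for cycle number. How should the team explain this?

The telling detail is that both schedules deliver the same 3 mg/kg, and only the rate of delivery differs. Naxitamab binds GD2 on peripheral nerves as well as on tumour, and its acute effects, including pain and hypotension, arise during or soon after infusion. Complement activation and the release of vasoactive mediators probably contribute, and such responses are sensitive to how abruptly the antibody concentration rises.

Could the slower schedule be gentler simply because patients get less exposure? That would require a substantial share of the dose to be cleared during the extra hour or so. Naxitamab is an IgG with a half-life of roughly eight days, so an hour's elimination amounts to well under 1%. Distribution into tissues also takes many hours to days. The peak will come later and may be marginally lower, but exposure over the cycle will be essentially unchanged, which cannot account for a fourfold fall in reactions.

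The other obvious explanations are well covered. Premedication, GM-CSF, analgesia and grading are shared, the within-patient comparison accounts for individual susceptibility, and adjusting for cycle number addresses the tendency of reactions to ease after the first treatments.

The team should therefore attribute the drop from about 8% to 2% to the slower initial rate of infusion. A gradual rise in antibody concentration spreads out the acute response and gives the circulation time to compensate, improving tolerability while delivering the full dose.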